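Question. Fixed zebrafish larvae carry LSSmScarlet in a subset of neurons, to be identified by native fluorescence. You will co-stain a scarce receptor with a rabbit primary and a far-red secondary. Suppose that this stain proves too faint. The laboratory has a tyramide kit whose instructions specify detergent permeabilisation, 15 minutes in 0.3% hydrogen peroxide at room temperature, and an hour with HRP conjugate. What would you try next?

Model answer. Changing the detection method brings in new preparatory steps, and these act on everything in the specimen. A gain in one signal can thus be paid for with the loss of another. The kit's peroxide would reach the neuronal reporter, so the receptor might become visible just as the cells of interest disappear, and would then seem to lie in unlabelled neurons.

As little as 0.3% peroxide for 15 minutes can abolish LSSmScarlet fluorescence, and choosing an acid-resistant variant gives no protection. The loss in whole larvae is not established, but I would assume incompatibility and pilot tyramide without the block.

A larva developed with tyramide but no HRP conjugate should reveal whether endogenous peroxidase interferes at all. Tyramide buffer itself contains about 0.0015–0.003% peroxide, whose effect on the reporter is unknown, so I would develop briefly and compare the same neurons before and after, alongside a buffer-only larva. If blocking proved essential, I would abandon native fluorescence and use a validated, non-rabbit antibody against the reporter.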